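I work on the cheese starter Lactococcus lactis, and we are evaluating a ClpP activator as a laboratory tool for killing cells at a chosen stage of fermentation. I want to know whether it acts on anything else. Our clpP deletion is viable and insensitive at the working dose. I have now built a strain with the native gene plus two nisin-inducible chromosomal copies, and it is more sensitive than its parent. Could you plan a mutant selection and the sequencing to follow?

Plan for as many resistant colonies as the parent gives, mostly with one altered clpP copy. Subunits from all three genes assemble together, and an ordinary missense variant that cannot finish assembly can hold normal subunits in inactive complexes. Multiplying three mutation frequencies misses this. Your strain's greater sensitivity shows that the added genes function, but does not show that they mask mutations.

1. Measure ClpP in both strains with and without nisin, each with and without activator. Estimate each locus's share during exposure. The native promoter responds to stress, and if the compound induces it, its output may dwarf both additions.

2. Run a pilot with independent cultures of both strains. Expected colonies equal cells plated times the parent's frequency. If that is 10⁻⁶, plating 10⁷ to 10⁸ cells gives about 10 to 100 colonies.

3. Determine isolates' minimal inhibitory concentrations over a wide range. Keep the inoculum well below the reciprocal of the resistance frequency, so that spontaneous mutants do not set the endpoint. Provisionally assign high resistance to the most expressed copy and intermediate resistance to weaker ones. An intermediate value alone does not indicate another target.

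4. Amplify and sequence each copy and its promoter separately in several isolates per class. Send only those with all three intact for genome sequencing, and expect few or none.

5. Test dominance by adding purified variant to a fixed amount of wild-type ClpP, from equal amounts to a fourfold excess, and measuring drug-activated proteolysis. Use an unrelated protein as a control. Confirm mixed complexes with different tags and native-gel immunoblots.

If the pilot frequencies match, reconsider the design before scaling up. Balancing expression might help, but it is untested, and even weak copies can yield resistant mutants. This reasoning rests on limited evidence from Bacillus subtilis, so use the first two steps to check it in your starter.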